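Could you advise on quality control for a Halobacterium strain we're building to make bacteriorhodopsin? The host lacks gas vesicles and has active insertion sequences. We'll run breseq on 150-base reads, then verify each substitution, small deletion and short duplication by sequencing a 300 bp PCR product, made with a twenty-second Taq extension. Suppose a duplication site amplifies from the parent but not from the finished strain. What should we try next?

Your verification is sized to fit the prediction it is meant to test, and that prediction comes from reads that cannot bridge a long repeat. Additions of repeated DNA can be drastically understated by such data, probably because reads from their interiors are placed on pre-existing copies. A test built for the understated size may then fail precisely because the change is large.

In your case, the two copies of the duplicated sequence may have an entire insertion sequence between them. Twenty seconds would suffice for the parent's product but could fall well short for the mutant's. You might dismiss the call as unverifiable and bank a strain with a broken gene.

An element insertion can appear in breseq as only its target duplication, for example "(10 bp)1→2". If your call is about 8–11 bp, work on that assumption until you have the structure. Look first at clipped reads and their mates, which should lead from the two flanks into opposite element ends. Then, provided your primers bind unique sequence, repeat the PCR beside the parent with about five minutes of extension and an enzyme suited to 5 kb products. An insertion should typically give a band 0.5–2 kb larger, occasionally over 3 kb larger. Sequence both ends to learn which element it is and what it interrupts before accepting the strain.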